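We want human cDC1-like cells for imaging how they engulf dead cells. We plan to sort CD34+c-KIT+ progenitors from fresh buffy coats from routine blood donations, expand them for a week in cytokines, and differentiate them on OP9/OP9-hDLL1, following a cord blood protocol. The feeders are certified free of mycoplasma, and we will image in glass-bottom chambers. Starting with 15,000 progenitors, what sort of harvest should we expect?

Contaminated feeders are the usual fear in a long coculture, but yours have been tested. I am more interested in the fact that your recipe was developed on cells from another source. Cells that share sorting markers need not share growth requirements, so the yield may not travel with the method.

Routine donors are not mobilized, which makes your progenitors different from those the recipe was built for. Expect a possibly thin harvest, with too few cells to fill your chambers.

Non-mobilized adult progenitors can fail to expand in cytokines alone and grow poorly on OP9-only stroma. Human bone marrow mesenchymal stromal cells (MSCs) can help, probably by supporting growth. Skip the expansion week, and put 1,000 progenitors per round-bottom well onto 2,250 irradiated MSCs and 750 irradiated OP9-hDLL1 cells, plated the day before. With FLT3L and the supporting cytokines, this can give about 100-fold expansion in two to three weeks, roughly ten times the live yield on OP9/OP9-hDLL1, and a larger cDC1-like share. Results differ between laboratories, so try both feeder mixtures on one donor and count cDC1-like cells before booking the microscope.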